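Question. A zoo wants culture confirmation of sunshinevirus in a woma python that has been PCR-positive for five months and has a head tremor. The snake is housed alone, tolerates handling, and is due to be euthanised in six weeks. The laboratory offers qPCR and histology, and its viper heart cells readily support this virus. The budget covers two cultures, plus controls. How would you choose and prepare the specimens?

Model answer. The usual first concern, that the cells might not be susceptible, is met by their known support of this virus.

More important is that a site must be chosen months into a disease whose signs point to one organ. Signs tell us where function has been lost. They need not tell us where an agent remains viable, since injury can outlast its cause or come from the host's defences.

The tremor invites a brain culture. Yet in long-infected carpet pythons, brain has the most consistent lesions and fails in culture, possibly because some of the damage is immune-mediated, while oral-cloacal swabs, liver and kidney yield virus. A woma may differ, but there is reason to suspect that brain would waste half the budget on a misleading negative.

I would use the six weeks to collect weekly oral-cloacal swabs into buffered saline, freezing part of each. The swab with the highest qPCR load gets the first culture, after vortexing, clarification and 0.45 µm filtration, in medium containing antibacterial and antifungal agents. Liver and kidney, pooled at necropsy, homogenised and clarified, get the second. Brain goes to histology. To learn whether these choices work in this host, I would passage weekly, watch for syncytia and test the supernatants by qPCR alongside uninfected controls, keeping spare material frozen in case both fail.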